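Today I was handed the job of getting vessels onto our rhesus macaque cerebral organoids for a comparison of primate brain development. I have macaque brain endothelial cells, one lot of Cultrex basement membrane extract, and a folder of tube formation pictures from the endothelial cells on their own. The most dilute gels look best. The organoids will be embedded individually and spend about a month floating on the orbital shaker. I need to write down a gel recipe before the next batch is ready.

The natural first move is to copy the dilution from the prettiest picture, or nudge it partway toward neat gel. But what do I need this gel to do? It has to stay in one piece and hold the cells until they meet the organoid. As the matrix wears away and the tissue enlarges, they can assemble on its surface and grow in. My pictures cannot show that, so I shouldn't reject a stiff gel because of them.

With human organoids in Geltrex, 80% allows networks and tolerates handling, whereas 60% falls apart easily. I'll begin at 80%. I won't go nearly neat, since delivery slows and vessels become sparse. Those numbers have a slim basis, and I'm changing both species and matrix, so I'll bracket with 70% and 90%.

Each droplet gets 50,000 cells in 25 µL, mixed on ice. My main recipe is 20 µL of gel plus 5 µL of cells at 10 million per mL in endothelial medium. The brackets take 17.5 and 22.5 µL of gel, with the same cell number in the remaining volume.

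I'll embed at the stage matching human day 8, using Parafilm dimples, and allow 30 minutes at 37°C. Then I'll carefully rinse everything into anti-adherence-treated six-well plates. The feed will be one-eighth endothelial medium and seven-eighths organoid medium, with VEGF at 50 ng/mL. After three unshaken days in the expansion version, I'll move to the maturation version at roughly 85 rpm and change it twice weekly.

At every feed I'll tally whole droplets and photograph their size. At harvest I'll stain for CD31, quantify coverage, junction density and loose ends, and section for ingrowth. I'll adopt 70% only if 80% leaves the organoids poorly vascularized and the softer droplets last. None of this will tell me whether the vessels can carry flow.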